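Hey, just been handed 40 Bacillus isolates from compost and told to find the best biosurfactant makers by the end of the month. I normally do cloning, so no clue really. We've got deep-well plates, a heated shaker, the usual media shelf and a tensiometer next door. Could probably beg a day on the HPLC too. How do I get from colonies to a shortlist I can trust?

Screen all 40 by oil spreading, then confirm the best eight or so in flasks with the tensiometer. Allow about three weeks.

- Streak to purity and freeze glycerol stocks. Compost can contain B. cereus, so check local handling rules.
- Inoculate LB overnights at 2% into mineral salts medium with 2% glucose and 0.1% yeast extract, buffered to pH 7 with 100 mM MOPS. Grow triplicates, 0.5 mL per 2 mL well, under breathable seals at 30 °C and 300 rpm. Spin down separate plates at 48 and 72 hours, since surfactin can build up late.
- Float 20 µL of crude or dyed mineral oil on 40 mL of water in a Petri dish, add 10 µL of supernatant and measure the clearing. Use sterile medium and SDS as controls.
- Regrow the leaders in triplicate, 50 mL per 250 mL baffled flask. Good producers lower surface tension to around 30 mN/m.
- Rank them by how far you can dilute the supernatant before tension rises, since good producers all look alike undiluted.

Save the HPLC day for your top three to five, with a surfactin standard, and identify them by 16S and gyrB sequencing. If everything is negative, try Landy medium with the same buffer.

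Avoid detergent residues and antifoam, which give false positives, and bring cultures to pH 7 to 8 before spinning, because surfactin precipitates in acid.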